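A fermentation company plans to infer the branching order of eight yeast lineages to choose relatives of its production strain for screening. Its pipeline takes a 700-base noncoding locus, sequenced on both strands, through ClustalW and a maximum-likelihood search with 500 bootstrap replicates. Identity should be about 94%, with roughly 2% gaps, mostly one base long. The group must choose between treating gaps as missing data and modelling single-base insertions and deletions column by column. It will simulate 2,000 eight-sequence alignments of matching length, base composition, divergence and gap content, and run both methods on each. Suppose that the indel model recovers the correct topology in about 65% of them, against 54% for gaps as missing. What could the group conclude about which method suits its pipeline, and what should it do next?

The tempting conclusion is that the indel model suits your pipeline better. Chance is an unlikely explanation for its lead of 65 − 54 = 11 points. Ignoring pairing, the standard error is the square root of (0.65 × 0.35 + 0.54 × 0.46)/2,000, or about 1.5 points.

The gain is also plausible. Two sequences differ at only about 700 × 0.06 = 42 sites, so short branches may have few substitutions supporting them, and indels can add useful evidence. A column-by-column model would overcount long gaps, but yours are mostly one base long. Sequencing both strands makes spurious gaps from base calling unlikely, and the simulation matches your length, composition and divergence.

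One step is not matched, however. As described, the simulator hands both methods the true alignment, whereas your pipeline hands them ClustalW's estimate. At 94% identity most bases will align correctly, but the indel model's advantage comes from the gap columns, which are exactly where errors concentrate, especially in the base runs and short repeats of yeast noncoding DNA. ClustalW can merge separate nearby indels into one apparently shared event, and it places gaps following its own guide tree. The indel model could then count those placements as evidence of ancestry, while treating gaps as missing is less exposed. Bootstrapping would not reveal this, because it resamples the same columns.

You could therefore conclude that the indel model does better on correctly aligned sequences under the simulated process. Whether it does better after ClustalW remains untested.

Next, strip the gaps from the same 2,000 datasets, realign them with your production ClustalW settings, and rerun both methods, comparing recovery of the true topology dataset by dataset. This needs no new sequencing or bootstrapping. Adopt the indel model if a clear advantage survives, and otherwise treat gaps as missing.

I expect the lead to shrink. With sequences this similar, some of it may well remain, but I am not sure enough of that to choose the method before the rerun.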